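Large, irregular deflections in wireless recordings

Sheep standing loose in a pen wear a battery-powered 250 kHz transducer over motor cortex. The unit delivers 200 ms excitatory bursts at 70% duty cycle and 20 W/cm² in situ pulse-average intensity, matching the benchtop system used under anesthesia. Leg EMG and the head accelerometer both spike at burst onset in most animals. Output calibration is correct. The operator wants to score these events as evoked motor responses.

Likely cause: The animals are probably being disturbed. Intensities that cause no heating, damage or reaction under anesthesia can make awake sheep shake their heads or start, whichever unit supplies them. Excitation at tolerated levels is not expected to move a limb visibly. The mechanism is uncertain, and further training with the equipment should not be relied on to fix it.

Remedy: Set these recordings aside. Deliver five bursts to one animal while watching her. If she reacts, lower the intensity and deliver five more, continuing until she shows no disturbance. Repeat for every sheep. Many will need about 5 W/cm² in situ, or roughly 19 W/cm² in free water at a skull transmission of 0.26. This is a rough guide from sparse evidence, so verify it on your device. Check any suppressive program separately with ten-second exposures, because low duty cycles can also provoke reactions.

Verification: Record again with video, randomizing on-target, intensity-matched off-target and no-ultrasound sessions. Score only EMG changes that are specific to the target and occur in a calm animal.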